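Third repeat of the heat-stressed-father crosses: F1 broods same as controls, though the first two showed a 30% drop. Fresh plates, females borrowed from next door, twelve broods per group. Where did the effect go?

The borrowed females are my best bet, since a different genotype, age or history could mask a paternal effect. Split the same heated and control males between your females and theirs, aiming for 20 broods per group, counted blind.

- If only yours show the drop, it's the mothers. Confirm their strain, and rear both stocks together for three generations to separate history from genetics.
- If neither does, check the heat dose with a probe on the agar, use unstacked plates, and match male age and recovery time. Compare plate batches too.
- If it's still absent, the first runs may have overestimated it, as twelve broods can be noisy. See whether a few tiny broods drove them.

Keep all three repeats in the analysis, with experiment as a block.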